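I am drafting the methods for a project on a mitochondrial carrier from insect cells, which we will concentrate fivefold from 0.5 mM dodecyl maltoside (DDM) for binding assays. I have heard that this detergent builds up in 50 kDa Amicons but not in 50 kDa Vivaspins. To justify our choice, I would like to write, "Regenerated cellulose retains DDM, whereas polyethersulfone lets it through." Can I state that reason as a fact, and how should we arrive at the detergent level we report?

You can state the difference between the devices as a fact, but the material is only its likely cause. Protein-free 0.5 mM DDM roughly triples during a four- to fivefold spin in the 50 kDa Amicon and stays level in the 50 kDa Vivaspin. They come from different manufacturers, however, so pore size or device design could be responsible. Your sentence is also too broad, since the 30 kDa polyethersulfone Vivaspin roughly triples it too.

Because neither cutoff nor material will give you a number, obtain one as follows.

First, check that the 50 kDa Vivaspin holds back your carrier. This matters for a small protein, and if it leaks you should do the remaining steps in a device that retains it.

Second, spin buffer alone at your working temperature, starting concentration and fold concentration. A change in starting concentration can change retention, so match it exactly.

Third, measure feed and retentate by proton NMR with 1 mM DSS as the standard. Use the single-proton signal at 5.34 ppm, visible above roughly 0.2 mM, compare integrals per proton, and allow for dilution.

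Fourth, work out cf = (final − initial) / [(n − 1) × initial], with n = 5. Your first estimate of free DDM in equivalent runs is initial × [1 + cf × (n − 1)].

Fifth, multiply by the retentate volume and add bound detergent in the same units, usually less than 2 g per gram of protein. Verify this once on the carrier sample, as protein or lipid may shift retention.

Finally, should the assay need more detergent, add a stock volume of (target concentration × current volume − amount present) / (stock concentration − target concentration).

Provided the carrier is retained, report your measured level and write, "We chose a 50 kDa Vivaspin because dilute DDM in protein-free buffer passes it freely but accumulates in a 50 kDa Amicon, probably owing to the membrane, although pore size or device design could be responsible."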